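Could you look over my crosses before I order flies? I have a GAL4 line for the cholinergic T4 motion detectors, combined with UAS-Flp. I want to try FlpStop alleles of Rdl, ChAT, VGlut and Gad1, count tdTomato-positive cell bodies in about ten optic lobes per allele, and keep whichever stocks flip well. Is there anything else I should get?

First, write down whether T4 expresses each host gene, because that may decide whether you see any red. A UAS reporter can stay dark despite GAL4 and Flp, apparently where its surrounding locus is silent. Your screen could therefore discard good stocks.

I expect ChAT and Rdl to label most cells. Rdl encodes a GABA receptor, which cholinergic neurons can express. Gad1 and VGlut specify transmitters T4 does not use, so expect little or nothing.

1. Order nSyb-GAL4 and an independent UAS-GFP now.
2. In each brain, divide double-positive cells by GFP-positive cells. This is a lower bound on inversion.
3. Cross Gad1, VGlut and any other dark allele to nSyb-GAL4 with UAS-Flp. Each should give its own pattern. Suspect the stock or cross only if this also stays dark.
4. Alongside, run an allele known to label T4. Failure here implicates your driver, Flp or staining.

If both controls work, record the zero and keep the stock. The silencing explanation is unproven, so use orientation-specific PCR on sorted cells if you need to know whether they flipped.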